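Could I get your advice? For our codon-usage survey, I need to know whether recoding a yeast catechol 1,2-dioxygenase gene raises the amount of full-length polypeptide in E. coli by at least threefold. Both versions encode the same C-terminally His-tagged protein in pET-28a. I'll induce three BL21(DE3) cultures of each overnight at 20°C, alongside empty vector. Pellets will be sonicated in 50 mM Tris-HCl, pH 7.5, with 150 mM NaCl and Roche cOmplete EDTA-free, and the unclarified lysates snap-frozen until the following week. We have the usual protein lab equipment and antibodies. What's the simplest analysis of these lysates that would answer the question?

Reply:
Since you need the amount of full-length polypeptide, the measurement should count it whether or not it has folded. A catechol assay would be quick, but activity also depends on folding and iron loading, either of which could change with translation rate. A denaturing gel avoids that, and your unclarified lysates retain any inclusion bodies. Freezing may aggregate more protein, but heating in reducing SDS sample buffer should bring it back into solution.

The inhibitor cocktail is worth a moment's thought, because reactive serine protease inhibitors can also attach to other proteins. Those small additions could complicate an intact mass measurement, but they won't noticeably move a gel band or prevent recognition of a His tag. Leaving out EDTA spares metalloproteases, yet BL21 is deficient in Lon and OmpT, and a week spent frozen gives the remaining enzymes little opportunity. Both genes also encode the same protein, so handling is unlikely to manufacture a threefold difference.

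The tag's position works in your favour. Prematurely terminated chains lack it, while products of internal initiation should generally run smaller, so a tagged band at the expected size is good evidence of complete protein. Coomassie alone might suffice if both versions express strongly, but the weaker one could be lost among host bands. An antibody avoids that gamble, and your empty vector identifies any cross-reacting species. What remains is signal saturation, which could make a large increase look small, and you can handle that in the way you load the gel.

I would run an anti-His western on the whole lysates, mixed well and loaded at equal total protein, with all six cultures and the empty vector on one blot. Include threefold and ninefold dilutions of pooled recoded lysate to bracket the comparison. If the threefold dilution matches or exceeds the native full-length bands, and the replicates agree, recoding has met your threshold. Unless the true increase lies very near threefold, that is very likely to settle it.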